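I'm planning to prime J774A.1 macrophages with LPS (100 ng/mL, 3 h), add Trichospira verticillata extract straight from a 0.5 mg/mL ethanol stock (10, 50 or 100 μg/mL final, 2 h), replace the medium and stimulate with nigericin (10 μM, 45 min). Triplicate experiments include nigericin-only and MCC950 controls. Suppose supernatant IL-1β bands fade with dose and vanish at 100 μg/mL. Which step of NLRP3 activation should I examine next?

The treated wells differ from the controls in solvent as well as extract. Reaching 10, 50 and 100 μg/mL from a 0.5 mg/mL stock requires 2%, 10% and 20% ethanol by volume. Neither the nigericin-only nor the MCC950 control matches this, so the solvent effect does not cancel, and it rises exactly with dose.

Macrophage assays usually keep ethanol at or below roughly 0.5%. At 2% (about 0.34 M), ethanol can itself dampen inflammasome activation. Two hours at 10% should cause substantial damage, and 20% should kill nearly all the cells. Replacing the medium then discards detached cells and leaked pro-IL-1β, leaving little to respond to nigericin. The extract might also be toxic, but the ethanol alone is enough to explain the fading bands.

No NLRP3 step is worth pursuing yet, because the result most likely reflects ethanol injury. Remake the stock at about 100 mg/mL, in DMSO if necessary, and repeat with 0.1% solvent in every well, including a vehicle control. Check viability before nigericin, LDH in the discarded medium, and pro-IL-1β in lysates. If inhibition persists in healthy, normally primed cells, examine ASC speck formation next, which separates a block at or before assembly from one at caspase-1 or release.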